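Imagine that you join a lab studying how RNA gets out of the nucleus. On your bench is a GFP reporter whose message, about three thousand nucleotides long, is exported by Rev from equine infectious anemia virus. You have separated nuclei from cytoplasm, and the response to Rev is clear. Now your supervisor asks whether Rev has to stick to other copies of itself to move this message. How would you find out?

You would break the sticking, of course, and the tempting mutation is L95D. But that change does two things. It spoils self-association, and it spoils nuclear localization. A protein in the wrong compartment fails on easy cargo and hard cargo alike, so you would announce dependence whatever the truth was.

So give it a way in. Put an SV40 nuclear localization signal on the C-terminus of full-length L95D, before the stop codon. It still can't multimerize properly, but some of it now gets where it belongs. Because only some does, don't make much of a modest reduction. Or make E109K, and I do mean lysine. That protein localizes normally, though it remains a little sticky and can miss a real requirement. Pick the fusion to ask whether multimerization is dispensable, and E109K to pin a defect on it. Align your sequence first, because strains differ.

Next, count your nucleotides, retained introns included. Longer messages tend to lean harder on multimerization, and where that begins varies with the response element. Whatever you learn, you learn about this one message. If you're curious about length, stretch the RNA while keeping the same protein and the same single working element.

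Third, make the mutant prove itself in your cells. Stain it to see where it sits, and ask whether one tagged copy pulls down a differently tagged one. Give it a short Rev-dependent RNA, which it should handle, and a long one, which should trouble it. Failing both suggests it is simply broken. If money allows, put the same signal on wild type too.

Finally, run several doses, with wild type and no Rev for every transcript, and measure nuclear, cytoplasmic and total RNA. Why total? Trapped RNA probably gets degraded, which makes ratios look too healthy. You are looking for a clearly bigger loss than the short control shows. And stay modest, because all this rests on two mostly overexpressed mutants, and surviving export doesn't demonstrate a monomer.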